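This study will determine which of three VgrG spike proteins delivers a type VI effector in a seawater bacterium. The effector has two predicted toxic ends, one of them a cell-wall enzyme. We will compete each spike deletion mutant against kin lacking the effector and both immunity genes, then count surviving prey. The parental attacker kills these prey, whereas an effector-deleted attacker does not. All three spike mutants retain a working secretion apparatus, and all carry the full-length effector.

Kin survival will be the primary outcome. That readout can mislead when the aim is to assign activity or immunity to individual domains, because a secreted, functional domain can spare kin that lack its immunity gene. Our question concerns delivery of the whole protein, and the whole protein kills these prey. One active end is enough to report its arrival, whatever the other end contributes.

We will compare log-transformed prey counts for each spike mutant with those for the parental, effector-deleted and secretion-deficient attackers, using independent cultures under identical conditions. Each difference will be reported with its confidence interval. Where a deletion reduces killing, we will restore the spike gene and check that killing returns. Because the mutants still secrete, loss of killing will not simply reflect a disabled apparatus.

Neither a second prey species nor removal of the other effectors is needed, as the kin remain immune to those. We will proceed with self-competition and identify a spike as required for delivery when its deletion abolishes killing and complementation restores it.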